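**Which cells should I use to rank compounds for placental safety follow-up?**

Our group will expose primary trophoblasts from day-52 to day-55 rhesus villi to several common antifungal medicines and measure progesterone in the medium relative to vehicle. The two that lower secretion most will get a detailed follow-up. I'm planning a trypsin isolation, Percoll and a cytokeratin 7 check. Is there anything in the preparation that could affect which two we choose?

Which digests you keep could affect it. With your tissue, rounds 1–3 give plated cultures that are only about 40% cytokeratin 7-positive and vimentin-negative. Roughly half the cells have both markers. They are possibly trophoblasts, but you can't assume they respond to drugs identically. Rounds 4–8 give over 90% cytokeratin-only cells, so your ranking would describe one defined population. There's no need to quit early over stroma, which is about 1% of both cultures.

Digest minced, PBS-washed villi at 37 °C, harvesting the supernatant each time. Start with 10 min in 0.1% trypsin and 10 min in 0.2%, neither agitated. Follow with six agitated rounds of 30 min in 0.2%. Combine the last five harvests, quench with 10% serum, filter, separate on 30%/65% Percoll and plate the washed interface cells on collagen.

At 24 h, stain for vimentin and nuclei together with cytokeratin 7, which by itself makes both pools look equally good. Rank your medicines on late-pool cultures that reach about 90% cytokeratin-only cells or better.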